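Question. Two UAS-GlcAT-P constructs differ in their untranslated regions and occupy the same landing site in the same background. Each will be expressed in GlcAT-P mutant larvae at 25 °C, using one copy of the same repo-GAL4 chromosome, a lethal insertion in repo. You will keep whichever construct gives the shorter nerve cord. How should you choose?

Model answer. Expression depends on a tool that may have effects of its own. Such effects mislead when they are counted as the work of whatever the tool delivers. Here the tool is indeed active: one copy of repo-GAL4 can lengthen this mutant's cord by nearly half, probably through reduced repo dosage, so comparison with driverless mutants can hide rescue.

However, the task is only to rank two constructs, and both groups carry the identical driver. It may well lengthen their cords, but it cannot account for a difference between them. No further genotype is needed for this choice.

Rear the two crosses together, dissect larvae at the same stage, and measure the cords blind. Calculate the difference in mean length with its confidence interval. Keep the construct giving shorter cords, or report no clear preference if the interval spans zero.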